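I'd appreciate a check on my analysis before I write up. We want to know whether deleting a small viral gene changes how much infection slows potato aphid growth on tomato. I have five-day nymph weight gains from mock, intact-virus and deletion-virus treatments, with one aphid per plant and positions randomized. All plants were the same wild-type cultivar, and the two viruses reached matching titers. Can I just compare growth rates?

Yes, you can. Weights become misleading when a host mutation is used to equalize titers, because that mutation may also switch aphids between feeding less and being poisoned. Feeding recordings and recovery tests are then needed to identify which treatment resembles normal infection. Your viruses already accumulate equally in wild-type tomato, so no altered background is involved.

Calculate (ln final weight − ln initial weight)/5 for each aphid, fit a one-way analysis of variance, and report deletion versus intact, and each versus mock, with confidence intervals. That answers your question about the deletion's net effect on growth.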